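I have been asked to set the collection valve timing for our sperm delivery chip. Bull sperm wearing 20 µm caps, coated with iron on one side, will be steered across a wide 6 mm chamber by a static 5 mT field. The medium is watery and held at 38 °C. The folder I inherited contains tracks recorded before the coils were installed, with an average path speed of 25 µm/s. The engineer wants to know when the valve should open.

I should plan provisionally for arrival at around 150 seconds, open the valve ahead of that, and get field-on recordings before the timing is fixed. My estimate is 1.6 × 25 = 40 µm/s over 6,000 µm. The inherited speed would give 240 seconds, so the valve could open a minute and a half late.

The factor is needed because the flagellum responds to how the head is held. A steering field carries a capped cell farther on each beat at about the same frequency. Restraining the head's yaw probably alters the waveform, although that explanation is inferred. A drag model with a fixed beat would miss most of the gain.

Evidence for 1.6 is thin, so I will film our swimmers with the field off and on, at 500 frames per second for three seconds, and smooth positions over 0.1 seconds. The gain should reverse when I switch off, and empty caps should not drift. Since guided paths can be helical, my final schedule will use progress toward the valve.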